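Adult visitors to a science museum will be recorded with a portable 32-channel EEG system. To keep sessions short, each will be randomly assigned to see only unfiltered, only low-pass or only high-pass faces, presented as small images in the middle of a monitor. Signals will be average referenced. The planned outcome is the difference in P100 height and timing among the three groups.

The montage must include PO7 and PO8, our measurement sites for every group, because O1, O2 and Oz can show a negative deflection to high-pass faces at P100 latency. Evidence for this varies across setups, and combining groups could obscure it, so each group's polarity will be inspected separately at all five sites. Only consistently positive sites will be retained.

Published findings give no dependable ranking of the conditions by size or speed. Each visitor's highest local maximum will therefore come from a shared 60 to 140 ms interval, lengthened as necessary to enclose all three groups' peaks comfortably.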